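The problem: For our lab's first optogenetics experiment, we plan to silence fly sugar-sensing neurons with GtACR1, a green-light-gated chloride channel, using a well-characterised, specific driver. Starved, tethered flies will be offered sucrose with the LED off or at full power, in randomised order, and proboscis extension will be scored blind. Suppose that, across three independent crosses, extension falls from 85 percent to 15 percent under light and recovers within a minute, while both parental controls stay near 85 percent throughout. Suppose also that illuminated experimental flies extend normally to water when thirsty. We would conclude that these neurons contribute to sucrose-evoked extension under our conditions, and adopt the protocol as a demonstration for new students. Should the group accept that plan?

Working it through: Full LED power is the part that invites suspicion, because flies see green light and a bright source can warm or startle them. Either effect might suppress extension without any silencing. Yet both parental controls receive the same light and stay near 85 percent, so illumination alone cannot reasonably explain a fall to 15 percent.

Perhaps, then, the channel disables the movement itself, through expression in motor neurons or a general loss of responsiveness. The specific driver makes that unlikely, and the water test addresses it directly. Illuminated flies of the experimental genotype can still detect a stimulus and extend the proboscis normally. Water is sensed by a separate class of taste neurons in flies, which makes this a fitting comparison.

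Satiation, habituation or damage could also lower responses over a session. None fits an effect that follows the light in randomised order and reverses within a minute. Blind scoring removes the obvious route for observer bias, and three independent crosses make a peculiar batch an implausible explanation.

A subtler possibility is that opening a chloride channel does not inhibit these cells, since the effect depends on the chloride gradient and can be excitatory in some axons. However, activating sugar neurons is known to promote extension, and you would be seeing the opposite. Even if the channel suppressed signalling through depolarisation block, disrupting these neurons would still have disrupted the response, which is all your conclusion needs. Inadequate retinal or poor light penetration would be candidates for explaining a failure, but could not create this effect.

The remaining 15 percent might reflect incomplete silencing or other sensory input. That would matter if you claimed that these neurons were the only route to extension, whereas you claim only that they contribute under your conditions.

None of these alternatives undermines the conclusion given the results you describe, and I would be very confident in it. A large, reversible effect that students can see directly also suits a demonstration. The group should accept the plan as it stands.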